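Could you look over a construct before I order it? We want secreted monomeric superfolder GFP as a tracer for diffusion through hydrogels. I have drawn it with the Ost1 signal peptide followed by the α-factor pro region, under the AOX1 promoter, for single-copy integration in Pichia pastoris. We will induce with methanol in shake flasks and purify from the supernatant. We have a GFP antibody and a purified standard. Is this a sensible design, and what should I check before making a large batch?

Yes, order it as drawn. This leader is a liability for superfolder GFP in wild-type Saccharomyces cerevisiae, where Vps10 sends more product to the vacuole than it does with a direct Ost1 fusion. The pro region earns nothing there, since its main service is rescuing posttranslational entry into the endoplasmic reticulum, and Ost1 works cotranslationally.

Your host is Pichia, where vacuolar GFP is negligible. Expect the hybrid to leave little inside cells and to outperform the complete α-factor leader.

1. Confirm single-copy integration and induce a few clones.
2. Immunoblot matched amounts of supernatant and cells. Experience varies between labs, so verify that most of your GFP is outside.
3. Compare the band with your standard, allowing for tags. If it runs large, look for uncleaved leader by mass spectrometry, since extra mass could affect diffusion.
4. Scale up a clone that passes. You have no reason to engineer Vps10.

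Should you switch tracers, even to another fluorescent protein, compare Ost1 alone, the hybrid and the complete leader for amount and cleavage.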